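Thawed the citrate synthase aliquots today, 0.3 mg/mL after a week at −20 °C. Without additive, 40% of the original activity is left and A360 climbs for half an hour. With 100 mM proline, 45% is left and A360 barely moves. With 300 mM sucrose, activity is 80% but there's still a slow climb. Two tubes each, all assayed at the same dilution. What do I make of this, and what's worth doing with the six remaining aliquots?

Sucrose is my best lead, since it preserves activity. Proline hasn't clearly saved any enzyme, as 45% versus 40% means little with duplicates. Its flat trace could just mean that aggregates formed during freezing have stopped growing, so I should check its starting A360.

Assuming two aliquots remain per condition, I'll thaw one of each and measure activity and protein before and after spinning (16,000 × g, 10 minutes). Protein loss would mean precipitation, while full recovery with low activity would mean inactive enzyme that is soluble or in aggregates too small to pellet.

I'll split the other sucrose aliquot on thawing, add 100 mM proline or matching buffer, and follow A360 and activity for an hour. The last two can repeat anything surprising.

Next batch, I'll compare 300 and 500 mM sucrose, with and without proline, snap-frozen and stored at −80 °C, and choose by activity and soluble protein recovered.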